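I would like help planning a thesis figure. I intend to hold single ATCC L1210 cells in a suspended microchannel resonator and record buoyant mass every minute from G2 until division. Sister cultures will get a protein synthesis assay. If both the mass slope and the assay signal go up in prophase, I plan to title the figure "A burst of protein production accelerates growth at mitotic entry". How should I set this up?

That title would credit translation with mass gain that can be removed without changing translation. Both signals do rise in these cells, but mitotic swelling contributes to the steeper slope, so their agreement cannot establish the cause.

Add a second arm with the swelling inhibitor EIPA at 10 µM, starting 1–4 hours before mitosis and continuing throughout. Repeat both measurements there, confirming that translation is unchanged. Expect the extra mass accumulation to disappear. Give the figure two panels, one for EIPA-sensitive mass gain and one for prophase translation, and drop the causal title.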